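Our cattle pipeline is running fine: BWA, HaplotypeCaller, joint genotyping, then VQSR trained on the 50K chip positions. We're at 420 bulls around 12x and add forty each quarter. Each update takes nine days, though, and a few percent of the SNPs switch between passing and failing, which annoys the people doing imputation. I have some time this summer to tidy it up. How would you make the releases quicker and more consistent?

I'd make the joint calling incremental and freeze the filtering model. Retraining VQSR each quarter is the likeliest cause of the switching, since borderline sites move whenever the model does.

1. Pull the timings from your last run, so you tackle the slowest stage first.
2. Keep every gVCF and process only the forty new bulls, with the reference and software versions pinned.
3. Append them to GenomicsDB with --genomicsdb-update-workspace-path. Back up first, because a failed update can corrupt the workspace.
4. Run GenotypeGVCFs in parallel over 10 to 20 Mb intervals. Workspace intervals are fixed at creation, so plan them now, and handle unplaced scaffolds separately because they can be disproportionately slow.
5. Add BovineHD positions for a much larger training set, then drop chip sites with QD < 2, FS > 60, MQ < 40 or SOR > 3 in your own calls from both training and truth. Real markers can be poorly called, which teaches the model to accept artifacts and pulls the tranche cutoff down to retain them.
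6. Train VQSR once on the raw callset with --output-model, reuse it with --input-model, and apply a fixed VQSLOD cutoff. Leave out DP, which grows with the cohort.
7. Give the imputation team a versioned site list that stays fixed for a year. Quarterly releases add bulls at those sites, while new variants and retraining wait for the annual release. This is what guarantees a stable list, because annotations drift even under a frozen model.

Test it on one chromosome from your last two releases. If the switching sites cluster near the VQSLOD cutoff, it's ordinary threshold noise. Large score jumps suggest an unstable fit, so try --max-gaussians 4. Cleaning the chip list targets false positives and may not reduce switching, so compare runs with and without it. Before changing over, check chip concordance and imputation accuracy in bulls masked down to 50K.

If joint genotyping is still too slow, benchmark GLnexus on your existing gVCFs. DeepVariant with GLnexus removes VQSR altogether, but means recalling every bull, so it's most attractive when you next change reference.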